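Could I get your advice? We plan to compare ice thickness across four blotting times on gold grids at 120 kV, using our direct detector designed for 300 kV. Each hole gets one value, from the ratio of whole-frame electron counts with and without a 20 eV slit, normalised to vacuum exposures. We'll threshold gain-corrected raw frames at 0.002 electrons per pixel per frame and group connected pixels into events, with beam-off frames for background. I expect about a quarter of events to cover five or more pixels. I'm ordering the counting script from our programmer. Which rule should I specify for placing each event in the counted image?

The choice depends on whether an event's position ever reaches the number you report. At 120 kV, electrons deposit more energy in a thin sensor than at 300 kV and can scatter sideways, so your larger clusters are plausible. Their brightest pixel or centroid may lie some distance from the entry point, which would matter for high-resolution imaging. You are summing the whole frame, though, and moving a count by a few pixels leaves that sum unchanged.

Cluster size could still matter if the slit changed how detectable the electrons were. But most of those it rejects have lost only tens of electronvolts out of 120,000, so the sensor responds practically identically in both exposures. Any steady fraction of events missed by the threshold or split in two therefore cancels in your ratio.

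Merging of neighbouring events cancels less perfectly, because the unfiltered exposure has the higher arrival rate. At 0.002 electrons per pixel per frame, with events merging over an area of perhaps twenty pixels, you would lose around 2% of counts. If the slit passes 80% of the electrons, that falls to about 1.6%, shifting the ratio by roughly 0.4%. The resulting thickness underestimate is about 2%, in the same direction for every blotting time, and should be well below the variation between holes. False events would weigh slightly more on the dimmer exposure, but your beam-off frames already let you subtract them.

I would ask your programmer to add exactly one count per connected event, whatever its size or brightness, at the pixel nearest its unweighted centroid. Large clusters should get the same treatment as small ones, and the same rule should run on the sample, vacuum and beam-off frames. Subpixel localisation or a trained model of entry points would add programming time without changing your thickness values. I am very sure the simple rule is sufficient for comparing your four blotting times.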